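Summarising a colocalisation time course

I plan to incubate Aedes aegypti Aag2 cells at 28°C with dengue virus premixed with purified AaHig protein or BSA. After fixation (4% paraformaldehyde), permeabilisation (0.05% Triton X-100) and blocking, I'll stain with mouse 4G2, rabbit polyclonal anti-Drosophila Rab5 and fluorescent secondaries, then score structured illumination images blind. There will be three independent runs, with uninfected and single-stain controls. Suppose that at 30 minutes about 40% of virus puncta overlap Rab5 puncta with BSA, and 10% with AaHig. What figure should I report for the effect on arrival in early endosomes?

Let's follow a virion from the mixture to our count. It can stay unbound and wash away, sit on the surface, enter a Rab5 endosome, or move onward and fuse. We count it only if it remains with the cell and binds 4G2, so our denominator is detectable cell-associated virus. If AaHig altered attachment or hid some particles from 4G2, total arrivals could change by a different factor. Uniform losses would leave the percentage intact, though. To create this drop by masking, we would have to lose about five-sixths of endosomal puncta while sparing the rest, which is unlikely for a protein premixed with all the virus.

Next, the endosome must be labelled. Our antibody was raised against fly Rab5, but Rab5 is highly conserved and a polyclonal recognises several epitopes, so mosquito recognition is likely. Missing some endosomes would lower overlap in both groups without producing a fourfold difference.

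Finally, virus can leave the compartment. Faster passage could lower overlap, but AaHig would have to accelerate it greatly. Reduced or delayed entry is the simpler reading, and our earlier time points would reveal an early peak.

We should report a fall from 40% to 10%, which is a 75% relative reduction, or 30 percentage points, in the fraction of virus puncta associated with Rab5 endosomes at 30 minutes, with uncertainty from the three runs. That supports AaHig impairing arrival in early endosomes.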